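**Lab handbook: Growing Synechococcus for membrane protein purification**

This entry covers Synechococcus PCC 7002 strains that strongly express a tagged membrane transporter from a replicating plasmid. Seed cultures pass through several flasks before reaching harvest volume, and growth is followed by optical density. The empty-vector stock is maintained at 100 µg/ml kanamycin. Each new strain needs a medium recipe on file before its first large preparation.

1. **Start seed cultures near 7 µg/ml, a fifteenth of the stock dose.** Excess transporter can harm cells, and full selection may favor plasmid copy numbers that make it lethal. Include low-dose plates when recovering transformants.
2. **Test twofold dilutions from 100 to about 3 µg/ml for each host.** The limit may be tenfold below the empty vector's. That estimate rests on sparse observations in another cyanobacterium, so it needs checking here.
3. **Subculture every dose several times before scaling up.** A seed flask can thrive at about four times the sustainable concentration and collapse later.
4. **Pellet a sample at each passage.** Blue supernatant reveals lysis that a density reading can miss.
5. **Run plasmid-free cells in parallel.** Weak selection may let them survive. If so, use early passages and verify the plasmid often, because raising the dose risks lysis.
6. **Record a dose that gives repeated growth, no lysis and plasmid retention.** Immunoblot against the empty-vector strain at that concentration, since a retained plasmid does not guarantee protein.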